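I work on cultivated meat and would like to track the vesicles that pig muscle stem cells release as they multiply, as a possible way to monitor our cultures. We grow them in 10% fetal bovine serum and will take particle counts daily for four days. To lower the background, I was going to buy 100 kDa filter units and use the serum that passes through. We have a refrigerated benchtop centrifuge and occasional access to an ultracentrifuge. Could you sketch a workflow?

Wait before buying the filters. You need dividing cells, and those membranes retain the bulk of serum protein along with much of its growth-promoting activity. Stem cells can lag even in 10% filtrate while scoring well on a live/dead stain, so your time course might describe a stalled culture. I would try polyethylene glycol (PEG), which gives a similarly low background and leaves around four times the protein.

Begin by stirring 20 mL of sterile 50% w/v PEG 6000 into 80 mL of serum, for a final 10%. Store it at 4°C until the next morning and centrifuge at 1,500 × g for 30 minutes. Discard the pellet, pass the supernatant through a sterilizing filter, and make up medium with 5% of it.

Measure particles and protein before and after treatment, multiplying the treated readings by 1.25 to correct for dilution. The percentage of particles cleared should be roughly twice the percentage of protein lost. Should the background stay high, work upward from 10% toward 16% PEG and stop as soon as it is acceptable, because protein losses rise too. To reach c percent, add c/(50 − c) volumes of stock per volume of serum.

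Next comes the deciding test. The recipe is only lightly validated, and only at 5%, which provides 4% original serum, well below your usual dose. Count cells daily for four days in PEG-treated medium, 4% untreated serum and your normal 10%. This separates the effect of treatment from the effect of less serum.

If your cells need 10%, or PEG is unsuitable, spin serum diluted to 25% at 120,000 × g for 18 hours and recheck growth in the supernatant. More bovine particles will remain.

For each time point, subtract the count from a matching cell-free flask, and use the sample-to-blank ratio to judge purity. Carryover of up to 0.5% PEG has unknown effects on vesicles, so any later activity assays should include that blank and PEG alone.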